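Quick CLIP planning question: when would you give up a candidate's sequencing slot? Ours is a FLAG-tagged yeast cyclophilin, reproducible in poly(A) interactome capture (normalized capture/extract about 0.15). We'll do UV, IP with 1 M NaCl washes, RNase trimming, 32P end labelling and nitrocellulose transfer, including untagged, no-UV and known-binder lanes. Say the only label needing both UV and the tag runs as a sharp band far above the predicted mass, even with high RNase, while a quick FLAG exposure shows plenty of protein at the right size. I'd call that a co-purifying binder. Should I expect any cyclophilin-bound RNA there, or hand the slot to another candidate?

UV typically crosslinks only around a percent or less of an RNA-binding protein, and 32P can reveal amounts far below those visible on a quick immunoblot. If the IP contains a picomole of cyclophilin, a form making up 1% amounts to ten femtomoles, which could supply the whole radioactive signal while remaining invisible beside the main FLAG band. The blot therefore locates the bulk protein without identifying the labelled species. Likewise, a capture ratio of 0.15, although dependent on normalization, is compatible with a small active subpopulation.

A trimmed RNA remnant of 10–20 nucleotides adds only 3–7 kDa, too little for a large shift. Incomplete digestion should give a smear that contracts with more RNase, so a sharp, persistent band favours extra protein mass. Dependence on UV argues against direct protein phosphorylation during labelling, and dependence on the tag excludes ordinary bead background.

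That mass could belong to a separate binder, or to a covalently modified or crosslinked form of the cyclophilin itself. Both would need UV and the tag, so the planned lanes cannot separate them. Washing in 1 M NaCl removes many partners but can spare hydrophobic contacts, leaving co-purification plausible. However, reproducible recovery in interactome capture, which normally uses denaturing conditions, gives some reason to suspect a covalent connection to RNA. Cyclophilin-linked RNA in the upper band therefore remains a real possibility.

The alternatives differ in whether the label stays with FLAG after unfolding. A portion of the labelled eluate should be heated in about 1% SDS with reductant, diluted, and immunoprecipitated again, with recovery of the main FLAG band serving as the yardstick.

The slot should be held for that one test. If FLAG protein is recovered but the label is lost, the band is a co-purifying binder and the slot goes to another candidate. If the label is recovered in proportion, sequence the upper band as RNA from a covalent cyclophilin-containing species, which may still include a partner.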